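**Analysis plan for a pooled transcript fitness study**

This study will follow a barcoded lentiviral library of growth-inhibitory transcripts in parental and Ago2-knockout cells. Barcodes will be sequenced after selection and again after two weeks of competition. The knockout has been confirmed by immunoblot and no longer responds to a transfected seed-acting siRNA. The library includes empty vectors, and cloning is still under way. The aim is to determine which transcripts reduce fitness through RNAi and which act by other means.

Add at least two known seed-acting shRNAs and a scrambled control to the library, and make every call against RNAi conditional on their rescue. The existing validation is insufficient because an Ago2 knockout can resist transfected siRNAs while remaining sensitive to hairpins made from a vector. Slicing is unnecessary for seed repression, which leaves other Argonautes able to mediate it. Since this pattern has not held uniformly across laboratories, the analyst must check for it in this pool.

**Effect estimates.** Controls will share the library's transduction, selection and harvests, with expression verified in both genotypes. For each construct, calculate log2(final barcode frequency / initial barcode frequency). Subtract the corresponding value for scrambled or empty vector within that genotype.

**Primary decision.** Examine the shRNAs before any transcript, and require that they deplete in parental cells. If they become neutral in the knockout, continued depletion of a transcript is evidence against RNAi. If they still deplete, or their data are unusable, label each persistent transcript "Ago2 not required in these cells; RNAi possible." That label must not be counted as support for RNAi.

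**Further genotypes.** If the controls persist, rerun the pool in cells lacking Ago1, Ago2 and Ago3, quantify Ago4, and apply the same rule. Retest priority transcripts with the controls in a second cell line. Drosha and Dicer knockouts will not serve as RNAi-free references, because fragments can load without those enzymes.

**Bound RNAs.** Express priority transcripts individually alongside empty vector, recover all four Argonautes with T6B peptide, and sequence the associated small RNAs. Report transcript-derived reads of 18–25 nucleotides as a share of all reads. Take positions 2–7 as the seed, and assay abundant species as siRNAs. Where seed-toxicity scores exist, compare enriched with depleted endogenous RNAs, treating any association with fitness as correlative.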